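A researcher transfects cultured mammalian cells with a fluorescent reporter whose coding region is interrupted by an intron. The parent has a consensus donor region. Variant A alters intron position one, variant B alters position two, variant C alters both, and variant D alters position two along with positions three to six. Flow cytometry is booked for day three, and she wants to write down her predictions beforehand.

Variants A and B each carry a lone donor change between intact consensus flanks, and that governs the predictions.

**1. Which variants should fluoresce?**

A and B should both give substantial positive populations, perhaps approaching the parent's. C and D should be dark. To predict this, compare the last exon base, the two donor bases and positions three to six with consensus. Turning off requires two hits, such as both donor bases or one plus a flank.

**2. Why does experience with natural genes mislead here?**

It suggests that any change to an "invariant" base leaves only a faint tail. Here, strong flanks probably preserve U1 pairing, and numerous plasmid copies let imperfect splicing carry cells over the gate. Rarity in genomes says little about reporter signal.

**3. How should she choose and verify a negative control?**

She should pick C, run it beside the parent with a transfection marker and identical gates, and confirm background percentage and intensity. The pattern comes from a single overexpressed intron and should not be assumed for weak donors or endogenous genes.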